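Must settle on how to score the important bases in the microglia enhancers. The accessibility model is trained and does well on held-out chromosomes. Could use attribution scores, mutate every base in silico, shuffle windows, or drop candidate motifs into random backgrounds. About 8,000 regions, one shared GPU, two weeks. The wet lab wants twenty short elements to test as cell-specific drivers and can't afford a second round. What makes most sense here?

Use attribution to screen all 8,000 regions, then mutate every base in the best few hundred. For 500 bp regions, full mutagenesis means 12 million predictions, so time a hundred regions first and do the lot if it's cheap.

Score microglial accessibility relative to the other brain cell types, including macrophages if possible. If your model only predicts microglia, filter against measured accessibility in those cells, because importance alone says nothing about specificity.

In week one, run DeepSHAP with 10 to 20 dinucleotide-shuffled references and cluster with TF-MoDISco. Recovering PU.1, IRF, C/EBP and MEF2 motifs is a good sanity check. In week two, run the mutagenesis, trim around the bases where both methods agree, and place each trimmed element in about a hundred neutral backgrounds to see whether it stands alone. Even if it does, leave a margin of native sequence and don't swap that for filler. A core can stay active but lose specificity without its flanks, or go silent when they are replaced, and your model may miss both. Window shuffling is mainly useful for checking boundaries or redundant sites, and motif insertion for designing synthetic elements, which is riskier with one round.

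Accessibility doesn't guarantee driver activity, so spread your bets. I'd send about fourteen top natural elements of 200 to 300 bp with varied motif content, plus six longer versions or alternatives, favoring those with microglial H3K27ac near microglia-specific genes. Ask the wet lab to run a known driver and a minimal promoter control alongside, and to score other cell types as well as microglia.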